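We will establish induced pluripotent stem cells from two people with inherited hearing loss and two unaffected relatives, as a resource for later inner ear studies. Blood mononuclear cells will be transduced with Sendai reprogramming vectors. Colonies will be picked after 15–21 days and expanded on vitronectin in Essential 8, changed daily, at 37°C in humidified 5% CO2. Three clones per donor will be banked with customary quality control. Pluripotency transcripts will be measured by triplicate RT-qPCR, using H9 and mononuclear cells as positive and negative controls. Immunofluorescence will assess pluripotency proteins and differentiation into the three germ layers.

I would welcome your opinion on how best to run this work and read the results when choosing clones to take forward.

If I imagine these clones passing every check and later misleading us, what could I have missed? Mycoplasma could alter expression and differentiation without clouding the medium or upsetting the H9 comparison. But customary banking checks include testing for it, and an infection heavy enough to matter is unlikely to escape that.

Working further back, I wonder about residual Sendai vector supplying OCT4 and SOX2, which neither expression control would expose. To fool me, a poorly reprogrammed clone would also have to express endogenous NANOG, form three germ layers and pass routine vector-clearance testing. That is unlikely too.

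A culture-acquired chromosome change could also leave the markers intact. Routine karyotyping catches large changes, and three independent clones per donor should expose an outlier caused by a smaller one.

I would run the work as planned, banking once vector is undetectable, often at roughly passages 10–15. I'd take forward mycoplasma-free clones with normal karyotypes, confirmed donor identity and genotype, broadly H9-like marker expression and convincing staining for all three germ layers. I wouldn't rank passing clones by small qPCR differences, and I expect usable lines from both affected and unaffected donors.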